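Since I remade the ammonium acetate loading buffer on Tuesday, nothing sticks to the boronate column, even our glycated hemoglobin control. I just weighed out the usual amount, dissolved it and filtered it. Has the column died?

The column is probably fine, and it sounds as though the pH adjustment was missed. Ammonium acetate dissolves to about pH 7 or a little below, whereas boronate binding generally needs pH 8 to 9. Measure Tuesday's buffer and bring it to your method's value, typically 8.5, with ammonium hydroxide. Equilibrate with at least ten column volumes, check that the outflow has the same pH, and rerun the hemoglobin control.

If the pH was already right, or binding doesn't return, check these:

- An ingredient may be missing. Many recipes include 20 to 50 mM magnesium chloride to help binding, so compare yours with the full method.

- Sorbitol or Tris may have carried over from a shared bottle, filter or line, and both compete for boronate. Remake the buffer in clean glassware, flush the lines, and regenerate the column with dilute acetic acid, around 50 mM if the manufacturer allows it.

Only if a fresh aliquot of control still fails in correct buffer would I try a new column. Keep the buffer tightly capped and check it on each day of use, because the pH falls as ammonia escapes. Any flow-through you've saved since Tuesday should still contain your protein and can be adjusted and reloaded.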